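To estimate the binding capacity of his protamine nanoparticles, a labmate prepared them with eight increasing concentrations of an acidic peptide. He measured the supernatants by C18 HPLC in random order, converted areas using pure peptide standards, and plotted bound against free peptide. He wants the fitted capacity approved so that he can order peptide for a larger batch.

Hold the order, because both axes may be distorted. With little protamine present, some acidic peptide can lag into the next injection. Pure standards then under-respond, lowering apparent binding, while dilute samples following concentrated ones read high. More acetonitrile may not fix this.

He should refit after rerunning all standards and particle-free supernatants, identically spiked with 75 µg/mL protamine. That amount has only narrow support, so he needs clear solutions, resolved peaks and negligible peptide in a protamine-only blank after the top spiked standard. Persistent carry-over warrants trying more protamine.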